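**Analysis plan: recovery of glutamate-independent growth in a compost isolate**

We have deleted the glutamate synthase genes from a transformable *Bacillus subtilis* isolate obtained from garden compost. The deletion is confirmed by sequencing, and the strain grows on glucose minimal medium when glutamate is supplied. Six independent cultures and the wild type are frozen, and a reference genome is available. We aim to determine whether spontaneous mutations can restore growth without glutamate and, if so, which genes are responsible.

Ammonium supply will be the main variable from the first plating. Simply omitting glutamate from standard agar risks a false negative, because a replacement route may require several times more ammonium than the native one.

1. **Media.** Each culture will be tested on four glucose agars, containing 25 mM or 134 mM ammonium sulphate, each with or without 74 mM urea. We expect high ammonium with urea to be the most productive. These levels are starting points for our isolate, so wild-type growth will be checked on all four.

2. **Selection.** We will spread about 10⁷ washed cells per plate and incubate at 37°C for at least eight days. Counts will be reported separately for each medium.

3. **Empty plates.** We will raise ammonium towards the wild type's tolerance limit before increasing cell numbers or beginning serial evolution. Negative conclusions will cover only the concentrations tested. We will not dismiss a route by multiplying mutation frequencies, since one mutation may suffice and slight parental growth may allow others to accumulate.

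4. **Sequencing.** Both early and late colonies will be sequenced. We will look for loss of the aspartase repressor AnsR, loss of fumarase, and increased read depth indicating amplification. Isolates will be kept on LB with glucose, because fumarase mutants grow poorly without it.

5. **Reconstruction.** Mutations will be rebuilt singly and together, and growth rates measured beside the wild type across 0–300 mM ammonium. Growth of a fully rebuilt strain on standard medium will not count as evidence that this medium could have selected it.

6. **Dependence.** We will delete the suspected bypass and repeat the productive selection. Disappearance of suppressors will indicate dependence on that route under those conditions.

7. **Interpretation.** An osmotically matched standard agar will test for an osmotic effect. The contribution of parental growth remains an inference and will be described as such.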